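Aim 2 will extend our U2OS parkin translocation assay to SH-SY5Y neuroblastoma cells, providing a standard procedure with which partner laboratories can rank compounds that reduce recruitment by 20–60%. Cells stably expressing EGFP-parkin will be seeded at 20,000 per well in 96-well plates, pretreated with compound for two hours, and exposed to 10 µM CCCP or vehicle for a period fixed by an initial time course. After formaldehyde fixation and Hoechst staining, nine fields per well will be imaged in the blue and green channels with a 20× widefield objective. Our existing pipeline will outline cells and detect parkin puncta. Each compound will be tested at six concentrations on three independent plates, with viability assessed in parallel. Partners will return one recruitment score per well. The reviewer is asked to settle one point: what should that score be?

Your pipeline makes puncta per cell the easy choice, so I'll start with what changes that count. A punctum is any resolvable bright patch, and its number depends on mitochondrial shape as well as on parkin. After CCCP, mitochondria fragment and then tend to gather near the nucleus. SH-SY5Y cells are smaller and rounder than U2OS, so at 20× widefield many coated mitochondria could merge into a few objects. Strong recruitment could then give a low count, and a partial inhibitor that leaves them dispersed could raise it. Your time course cannot rule that out for every compound.

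The percentage of positive cells survives merging, but a cell with half its recruitment may still be called positive, which risks hiding the 20 to 60% effects you want to rank. Punctate area also shrinks with clustering. Summed punctate intensity is better, because overlapping mitochondria still contribute roughly the same light, but it follows expression level and each partner's illumination. Dividing by the same cell's total EGFP largely cancels both, and measures how much parkin has moved.

Could something else concentrate green signal? Without a mitochondrial channel, parkin aggregates or fluorescent compound deposits would qualify, but your wells without CCCP should expose those. Dying, rounded cells could too, and the parallel viability assay should flag the affected doses. Neither calls for another stain. The remaining weakness is that a detector tuned on U2OS spots might reject large clusters, so confirm on your time course images that its mask includes them.

I'm fairly confident the score should be the fraction of each cell's background-subtracted EGFP intensity that lies within puncta or clusters, averaged over all EGFP-expressing cells in the well, including those with no puncta. Partners should report it scaled to their own plate, with vehicle as 0% and CCCP alone as 100%.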